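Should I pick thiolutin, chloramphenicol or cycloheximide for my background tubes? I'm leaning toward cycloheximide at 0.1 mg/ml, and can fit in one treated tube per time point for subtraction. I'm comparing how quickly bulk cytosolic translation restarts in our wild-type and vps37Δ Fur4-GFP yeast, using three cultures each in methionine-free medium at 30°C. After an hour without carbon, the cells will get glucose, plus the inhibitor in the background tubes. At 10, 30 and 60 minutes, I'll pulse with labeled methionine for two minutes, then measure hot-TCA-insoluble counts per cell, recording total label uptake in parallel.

Labeled methionine first has to cross the plasma membrane, and that step could differ between your strains. Vps37 belongs to ESCRT-I, so its loss can change permease sorting during starvation and recovery. More incorporation could then reflect better import, but you are already recording total uptake, which lets you see that difference when interpreting the counts.

Inside, the label can remain free, become S-adenosylmethionine or be loaded onto tRNA. Small soluble molecules wash away, and hot TCA hydrolyzes the charged tRNA that would otherwise precipitate. What remains is mainly protein made in the cytosol, protein made in mitochondria, and a little label adsorbed or attached without translation. The right blank removes the first while retaining the others.

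Cycloheximide does that by blocking cytosolic ribosomes and sparing mitochondrial ones, and 0.1 mg/ml is ample for ordinary sensitive yeast. Chloramphenicol does the reverse, so subtracting its tube would discard the signal you want. Thiolutin inhibits transcription, leaving existing messages available for translation when glucose returns, so its blank would also contain real restart.

I wonder next about timing. Adding cycloheximide with glucose gives it ten minutes before the first pulse, comfortably long enough to act. By sixty minutes, treated cells may differ somewhat in uptake and mitochondrial synthesis, making the blank imperfect. However, that is an error in what should be a small fraction of the signal from glucose-fed cells. For the same reason, one treated tube per time point is a reasonable economy, with the three cultures supplying replication where it matters.

Finally, newly labeled protein could be degraded, but a two-minute pulse leaves little opportunity, and altered turnover of Fur4-GFP would contribute negligibly to bulk counts. Expressing the result per cell accounts for differences in culture density.

Use cycloheximide at 0.1 mg/ml and run the experiment as you have described it.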